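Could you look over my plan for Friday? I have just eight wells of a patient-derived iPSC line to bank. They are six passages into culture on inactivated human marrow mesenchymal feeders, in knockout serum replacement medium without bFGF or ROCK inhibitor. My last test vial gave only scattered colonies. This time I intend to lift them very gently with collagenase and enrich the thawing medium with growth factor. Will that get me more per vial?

I would change both parts. Use Accutase to make a single-cell suspension, strain it, and freeze one well per vial in your usual DMSO medium. Although clumps are preferred elsewhere, on these feeders single cells tend to return more colonies, even without ROCK inhibitor. Then recover on fresh mesenchymal feeders with no bFGF, which would lower your yield.

This is not firmly established, so spend two wells comparing the harvests first. Count undifferentiated colonies about twelve days after thawing, correct for the fraction plated, and bank the rest by whichever yields more.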